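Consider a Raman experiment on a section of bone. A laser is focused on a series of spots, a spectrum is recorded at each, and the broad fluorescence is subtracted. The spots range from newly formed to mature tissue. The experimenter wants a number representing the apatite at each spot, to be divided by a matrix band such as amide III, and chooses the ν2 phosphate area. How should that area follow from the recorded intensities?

Each spectrum arises from mineral and organic matrix scattering within the same illuminated volume, so their signals add. At Raman shift x, the intensity is

I(x) = B(x) + P(x) + O(x).

Here B is leftover background, P is the phosphate envelope peaking near 428 and 450 cm⁻¹, and O is a matrix shoulder near 393 cm⁻¹, covering about 380–410 cm⁻¹.

Integrating I − B gives area(P) + area(O). The fractional error, area(O)/area(P), therefore grows as mineralisation falls. Drawing B through the shoulder lifts the baseline and removes part of P. Because the signals overlap, trimming the window cannot fully separate them either. They must be distinguished by shape.

First, estimate B as a line anchored near 370–378 and 495–505 cm⁻¹, clear of the shoulder and another organic band at 520–545 cm⁻¹. Subtract it and retain 375–500 cm⁻¹.

Next, represent the remainder by five Gaussians of the form

G(x) = h exp[−4 ln 2 × (x − c)²/w²],

with height h ≥ 0, centre c and full width at half maximum w. One describes O, with c between 388 and 397 cm⁻¹. Four describe P, starting near 420, 430, 450 and 460 cm⁻¹, with widths bounded so they cannot imitate O. Fit the mean spectrum, where noise is lowest, then each spot with c and w held near those results.

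A Gaussian integrates to 1.0645hw, so

ν2 area = 1.0645 × (h₁w₁ + h₂w₂ + h₃w₃ + h₄w₄).

The organic term is excluded, and the four phosphate terms have meaning only together.

Finally, check for featureless residuals at 380–410 cm⁻¹, a sum insensitive to starting values, and an organic area that tracks amide III. Record the ν1 width too, since poorer crystallinity raises relative ν2 area. The approach has limited validation and no independent calibration to mineral content. An EDTA-demineralised spectrum, scaled to your amide III, lets you estimate the organic signal still beneath P.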